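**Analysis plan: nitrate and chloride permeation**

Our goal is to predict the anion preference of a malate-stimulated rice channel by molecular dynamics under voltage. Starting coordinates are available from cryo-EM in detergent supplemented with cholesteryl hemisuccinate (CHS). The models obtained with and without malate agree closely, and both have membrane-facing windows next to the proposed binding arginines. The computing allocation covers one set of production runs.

Obtain CHS-free starting structures before spending the allocation. CHS concentrates in micelles, and its succinate can take over malate sites, so both existing models may represent an artificially lipid-plugged state. Deleting lipids computationally may not restore the side chains.

We will exclude CHS beginning at extraction, change nothing else, and image with and without malate. Classification on pore and window density, without symmetry, will identify any unplugged class for simulation, although it may not conduct. Evidence for this artifact is limited to one channel, so unchanged structures will redirect us to bilayers and voltage.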